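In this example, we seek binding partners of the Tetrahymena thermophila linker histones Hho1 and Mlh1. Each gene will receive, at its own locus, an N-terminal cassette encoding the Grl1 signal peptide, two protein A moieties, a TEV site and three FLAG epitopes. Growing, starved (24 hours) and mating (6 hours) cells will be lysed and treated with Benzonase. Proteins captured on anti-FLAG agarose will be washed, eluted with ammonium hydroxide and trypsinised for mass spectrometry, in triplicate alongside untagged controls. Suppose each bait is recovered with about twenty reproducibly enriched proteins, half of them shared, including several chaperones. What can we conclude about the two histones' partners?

The Grl1 signal peptide is the decisive detail. Grl1 is a secretory granule protein, and its signal peptide at the N terminus will direct each histone into the endoplasmic reticulum as it is made. Nuclear localisation signals cannot act from inside that compartment, so the tagged Hho1 and Mlh1 will largely fail to reach the macronucleus and micronucleus, respectively. The FLAG epitopes remain after signal cleavage, so recovering the baits says nothing about correct localisation.

The shared proteins are most plausibly ER chaperones and other secretory residents, together with proteins that stick to these very basic baits after lysis. Untagged controls cannot remove them, because their capture really does depend on the bait, and replicates will reproduce the same mistargeting. Finding BiP or protein disulphide isomerase would support this reading.

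These lists therefore cannot establish either histone's normal partners, or that the two share any. Rebuild the constructs without the signal peptide, bearing in mind that Mlh1 is cleaved into several fragments, and confirm by immunofluorescence that each reaches the correct nucleus before repeating the purifications.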